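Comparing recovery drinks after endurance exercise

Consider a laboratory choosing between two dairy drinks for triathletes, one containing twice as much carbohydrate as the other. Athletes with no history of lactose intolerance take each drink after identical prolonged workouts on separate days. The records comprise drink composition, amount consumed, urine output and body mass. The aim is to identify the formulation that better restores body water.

Stool losses must be measured for each formulation. Strenuous exercise can leave concentrated milk drinks incompletely absorbed, even in normally tolerant people. The resulting bowel losses can cancel or overturn an advantage judged from urine alone.

Collect and weigh stools separately, then compare this quantity within athletes:

Net water = water ingested − urine − (stool mass × water fraction) − sweat and respiratory losses.

Measure the fraction by drying, or test 0.75–0.90. A ranking that depends on the chosen value remains undecided. Existing evidence is too limited to justify a fixed allowance in place of collection.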